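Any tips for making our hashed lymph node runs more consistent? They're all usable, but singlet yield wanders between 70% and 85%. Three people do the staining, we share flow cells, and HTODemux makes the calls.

I'd standardize the staining and washes first, since three people make that the likeliest source of drift. Some variation is normal, though, and 70% to 85% can come from loading alone.

Before changing anything, plot negatives and doublets separately for past runs against operator, cells recovered, viability and median hashtag UMIs. Doublets that rise with recovery point to loading, while negatives that follow a person point to staining, and those that follow a flow cell point to depth. Doublets that rise with hashtag depth at similar recovery may be HTODemux miscalling singlets.

1. Agree on one staining protocol. A reasonable start is a million cells in 100 µl, ten minutes of Fc block, then 30 minutes on ice with a titrated amount of hashtag, usually 0.1 to 0.5 µg. Spin the antibody at 14,000 g for ten minutes to remove aggregates.

2. Wash three times in about 3 ml of cold staining buffer, leaving the same residual volume. Pool equal numbers only after the last wash and load promptly, so that free tag has little chance to spread.

3. Fix the loading target and counting method. Standard Next GEM chips give about 0.8% doublets per thousand cells recovered, so going from 10,000 to 20,000 costs around eight points. Filter just before counting.

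4. Keep the time from dissection consistent, and aim for over 85% viability. Dying cells bind tags nonspecifically, so clean up poor samples before pooling.

5. Request reads per cell rather than a share of the flow cell. Around 2,000 hashtag reads per cell is usually ample. Top up only if libraries are noisy or below roughly 100 hashtag UMIs per cell, since extra depth can make HTODemux overcall doublets. That is less certain for antibody tags than lipid tags, so downsample a deep run and see whether its doublets fall.

6. Run HTODemux separately for each 10x lane, after removing low-quality barcodes, with the same CLR margin and positive.quantile. Inspect the ridge plots, and try deMULTIplex2 or CellBouncer's demux_tags if the cutoffs miss obvious valleys or doublets track depth. After switching, check for too few doublets or extra unassigned cells.

If one person's runs still stand out, have all three stain portions of one suspension with different hashtags and run them in one lane. Swapping in a fluorescent antibody gives you a cheaper rehearsal by flow.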